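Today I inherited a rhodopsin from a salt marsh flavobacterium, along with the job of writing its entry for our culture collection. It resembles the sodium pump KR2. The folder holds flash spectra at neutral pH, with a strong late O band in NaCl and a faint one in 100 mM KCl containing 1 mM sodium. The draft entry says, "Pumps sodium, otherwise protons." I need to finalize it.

That wording assumes potassium does nothing, yet KR2 pumps it weakly, and this relative might too. I will keep sodium at 1 mM, replace potassium with non-transported N-methyl-D-glucamine, and match pH and ionic strength. Extra O in KCl would point to potassium, especially if it grows on titration.

Even a vanished band would not justify "protons," because O amplitude can shift without transport shifting. That claim needs currents measured across intracellular pH values. Labs disagree even about KR2, so I must test this protein before describing it.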